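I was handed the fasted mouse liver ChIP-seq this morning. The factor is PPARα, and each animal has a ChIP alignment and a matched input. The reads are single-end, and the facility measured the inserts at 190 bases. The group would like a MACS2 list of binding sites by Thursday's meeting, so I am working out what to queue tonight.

Above all, I must call peaks with and without input, holding `--nomodel --extsize 190 -q 0.05` constant. Patchy input can understate local background and multiply calls severalfold. After blacklisting, I'll examine the added peaks alone. Do they rise above their ChIP flanks, and carry the motif more often than matched random regions? If so, or if input mainly removes artifacts, I'll keep it. If they're flat and motif-poor, I'll take the no-control list, minus obvious input pileups. The evidence for this effect is slim, so inspection decides.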